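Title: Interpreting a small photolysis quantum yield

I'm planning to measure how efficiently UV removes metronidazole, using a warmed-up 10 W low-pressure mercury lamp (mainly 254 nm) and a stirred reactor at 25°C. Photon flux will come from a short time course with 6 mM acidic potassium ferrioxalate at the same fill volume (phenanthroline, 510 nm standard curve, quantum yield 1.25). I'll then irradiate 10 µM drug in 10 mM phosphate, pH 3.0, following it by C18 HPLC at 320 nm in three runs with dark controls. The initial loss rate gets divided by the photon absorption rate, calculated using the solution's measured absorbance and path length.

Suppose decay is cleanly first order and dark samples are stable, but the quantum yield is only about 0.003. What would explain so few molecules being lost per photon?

A quantum yield of 0.003 means one molecule lost for roughly 330 photons absorbed, so it is worth asking whether the photons could be overcounted. Ferrioxalate responds to the lamp's weaker, longer-wavelength lines as well as to 254 nm, and its assumed yield has some uncertainty. Together these might shift the result by roughly ten to a few tens of percent. At 6 mM it absorbs essentially all the incoming 254 nm light, and your matched volume and short time course limit geometry and depletion errors. Even a true yield of 0.03 would require a tenfold overcount, far beyond these effects.

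The drug solution absorbs only a small fraction of that light, but you account for this using its measured absorbance, which should be the value at 254 nm. That reading will be small, roughly 0.02 in a 1 cm cell, so a baseline error of 0.002 would matter at the ten percent level without changing the interpretation.

Loss could also be undercounted if a product coeluted with the parent and absorbed at 320 nm. It would have to replace nearly all the lost signal to conceal efficient photolysis. That is unlikely given chromatographic separation, clean first-order decay and the disruption of the nitroimidazole chromophore on reaction.

The likeliest explanation is that metronidazole really is inefficiently photolysed. Nearly every excited molecule returns to its intact ground state through rapid nonradiative relaxation, including internal conversion and decay through short-lived triplet states, passing the energy to the water as heat. Irreversible chemistry, such as rearrangement initiated at the nitro group, competes successfully only about 0.3% of the time. Your measurements will not distinguish the relaxation routes, but you can reasonably report 0.003 as the disappearance quantum yield at 254 nm and pH 3.0.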